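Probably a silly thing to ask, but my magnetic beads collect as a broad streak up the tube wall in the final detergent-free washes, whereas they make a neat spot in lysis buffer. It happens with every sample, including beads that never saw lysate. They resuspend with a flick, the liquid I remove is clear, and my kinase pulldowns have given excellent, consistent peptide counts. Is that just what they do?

Yes, that's just what they do. Detergent helps the beads slide over the plastic into a tight spot, and without it they cling where they meet the wall. Your lysate-free beads do the same, the liquid is clear and your peptide counts are consistent, so there's nothing to fix.

Just keep the tip against the opposite wall when aspirating, and rinse the whole streak down with your digestion or elution buffer so that no beads dry above the liquid.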